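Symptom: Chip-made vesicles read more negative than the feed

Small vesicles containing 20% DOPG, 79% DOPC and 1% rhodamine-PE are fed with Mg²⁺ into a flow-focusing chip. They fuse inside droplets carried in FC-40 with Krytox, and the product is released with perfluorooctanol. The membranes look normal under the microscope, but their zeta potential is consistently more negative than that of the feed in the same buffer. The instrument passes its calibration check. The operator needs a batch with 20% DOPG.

Measure how well each lipid survives the process by running feed and product through LC-MS with internal standards. Divide each lipid's standardized product signal by its feed signal, then divide by the same ratio for DOPG. This gives its relative retention, rᵢ.

Likely cause: Droplet fusion and release favor DOPG, so a feed mixed at the target ratio delivers too much of it. DOPC and the dye may carry through only about a third as well, which would turn 20% DOPG into roughly 40%.

Remedy: Convert target fractions tᵢ into feed fractions using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Retentions of one third give 7.7% DOPG, 91.2% DOPC and about 1.2% dye. That factor rests on one homogenized formulation and the correction is untested, so use values from your own chip and droplet size. Try feeds on either side of the estimate, and watch for lower yield as DOPG falls.

Confirmation: Repeat LC-MS on the new product. Zeta potential alone cannot settle the matter, because residual Krytox or Mg²⁺ can also move it.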